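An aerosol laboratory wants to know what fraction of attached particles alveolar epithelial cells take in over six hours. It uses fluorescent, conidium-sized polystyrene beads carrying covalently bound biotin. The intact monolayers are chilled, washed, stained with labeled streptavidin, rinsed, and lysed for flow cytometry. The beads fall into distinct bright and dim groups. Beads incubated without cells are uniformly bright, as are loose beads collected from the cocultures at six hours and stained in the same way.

Set the gate from the cell-free beads, just below their bright peak, and count the dim group as internal. The justification follows from how a dim event arises.

Let f be the internal fraction and q the probability that an external bead reads dim. Streptavidin cannot reach internal beads, so the observed dim fraction is D = f + (1 − f)q. Rearranging gives f = (D − q) / (1 − q).

A cell-free control supplies q only if coculture leaves external staining unchanged. That condition can fail for living Aspergillus conidia, which may bind little calcofluor while lying outside epithelial cells. Their control underestimates q and inflates f, so they need scoring in confocal z-stacks against a membrane label.

These particles are plastic, with binding sites attached during manufacture. They have no germination to arrest, and the loose beads show that six hours in coculture has not masked those sites. The control's q therefore applies. Because it is nearly zero, f ≈ D, and uptake is 100 × D percent of cell-associated beads.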